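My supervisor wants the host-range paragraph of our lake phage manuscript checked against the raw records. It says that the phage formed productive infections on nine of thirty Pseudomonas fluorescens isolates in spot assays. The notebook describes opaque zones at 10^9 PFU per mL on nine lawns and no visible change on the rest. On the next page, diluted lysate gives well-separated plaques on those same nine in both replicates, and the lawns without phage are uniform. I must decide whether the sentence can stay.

What could make nine an undercount is an isolate dismissed because it had a zone but never plaqued. Such isolates sometimes amplify phage, and comparing starting and final titres in broth is how I would find out. Matching the two notebook pages leaves no isolate in that category, as every zone is backed by plaques on dilution. There is nothing ambiguous to follow up. I will approve nine of thirty, keep the words "in spot assays", and describe the other twenty-one as having no visible response under those conditions.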